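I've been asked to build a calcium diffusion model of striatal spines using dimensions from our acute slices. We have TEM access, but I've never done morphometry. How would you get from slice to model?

I'd reconstruct spines from serial TEM, then model each as a head and neck on a dendrite.

Fix recovered slices in 2% PFA and 2.5% glutaraldehyde, ideally microwave-assisted. Request osmium, epoxy embedding and 100 serial 50 nm sections from mid-slice. Calibrate pixel size and section thickness, then trace about 30 complete spines from each of three or four animals in Reconstruct, measuring head volume, PSD area, and neck length and diameter.

Build in NEURON, or MCell for nanodomains, with published medium spiny neuron channels, buffers and pumps. Validate against calcium imaging, including the indicator as a buffer.

Chemical fixation can widen necks, and diffusional coupling scales with diameter squared, so vary diameter by 30%. Processing may also shrink heads while sparing PSDs, inflating modelled calcium concentrations. This varies between preparations and is uncertain in striatum, so try head volumes up to 1.8 times measured, with PSDs unchanged. If your conclusions change, check against high-pressure frozen slices.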